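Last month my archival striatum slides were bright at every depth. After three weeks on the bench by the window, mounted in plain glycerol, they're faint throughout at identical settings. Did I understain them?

No, bright labeling at every depth shows that your staining worked. The slides have most likely faded from three weeks of daylight without antifade. Room temperature storage in unbuffered glycerol can add to this, as antibodies slowly dissociate and some dyes dim when the pH drifts.

To exclude a microscope change, image fluorescent beads or a previously measured slide kept in the dark. If that is dim too, check the light source and objective.

Bleached dye won't recover, but you can often restain. Soak off one coverslip in PBS, wash well, block, and apply fresh secondary at about 1:500 overnight at 4°C. If the signal returns, do the rest. Otherwise, repeat both primary and secondary with your original protocol. For intensity comparisons, use last month's images or stain spare sections together, since rescued slides won't be comparable.

Next time, mount in an antifade such as ProLong Diamond, let it cure in the dark, and store the slides in a closed box at 4°C. Aim to image within a week, at a similar interval for every group. Be careful with any bright granules left on the faded slides, because lipofuscin in archival striatum can outlast your label. It gives itself away by glowing in several channels.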